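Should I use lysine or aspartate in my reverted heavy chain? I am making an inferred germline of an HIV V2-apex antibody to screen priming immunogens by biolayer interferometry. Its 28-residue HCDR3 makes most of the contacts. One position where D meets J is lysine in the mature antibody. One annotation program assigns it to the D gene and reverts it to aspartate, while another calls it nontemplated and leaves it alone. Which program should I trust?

The best residue may be neither. Both programs describe one donor's rearrangement, but your vaccinees will make their own junctions. Search long HCDR3s in deep repertoires from several unexposed people for your reverted D-through-J stretch, keeping the spacing and making that position a wildcard. Count each clonotype once per donor and use the commonest amino acid, even if it costs you binding. Leaving lysine could make poor immunogens look adequate. This approach has not been shown to improve human priming, so check that donors agree and test your hits on varied natural junctions.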